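Cellular reporters are meant to reveal which mutations damage a bacterial sensor kinase. Yet a badly weakened enzyme can still drive the full response, so important residues appear dispensable until the purified protein's rate is measured.

RNA staining is similarly used to map receptor deletion in mouse brains. A region can stain almost normally although many neurons lack working receptors, probably because their neighbours supply enough colour. Both readouts stay high on a fraction of normal function.

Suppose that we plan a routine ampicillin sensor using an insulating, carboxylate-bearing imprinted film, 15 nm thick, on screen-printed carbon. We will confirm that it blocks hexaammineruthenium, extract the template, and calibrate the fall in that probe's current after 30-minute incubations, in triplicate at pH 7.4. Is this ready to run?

Here too, a fraction may suffice for a full signal. Access to the electrode corresponds to kinase activity or surviving neurons, and current to the reporter or stain. Rebinding could remove much of that access with little loss of current, understating binding.

The plan needs a pilot, because the probe must remain hindered after extraction, and earlier blocking cannot establish that. In thin imprinted poly(indole-3-acetic acid), hexaammineruthenium misses rebinding that ferricyanide detects. This film may differ, so compare the planned probe with 10 mM ferricyanide when bare, polymerized, extracted and rebound. Require an extracted current clearly below bare, then select by fractional drop and margin over a non-imprinted control.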